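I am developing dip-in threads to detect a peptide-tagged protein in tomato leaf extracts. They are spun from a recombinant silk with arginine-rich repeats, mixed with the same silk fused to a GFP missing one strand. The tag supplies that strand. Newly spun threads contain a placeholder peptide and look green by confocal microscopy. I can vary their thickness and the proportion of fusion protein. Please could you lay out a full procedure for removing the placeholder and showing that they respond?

Your most important variable is the salt present while the GFP is stripped and refolded. Low-salt acid looks efficient, but once the pH comes back up, negative residues lining the open pocket may fasten onto your arginine-rich silk and exclude the tag. Roughly molar NaCl weakens that contact.

1. Compare the local surface charge around the pocket with that of the silk. Net charge alone is misleading for GFP.
2. Spin threads 10–20 µm across with 10% fusion protein. Thin threads should release peptide more readily, and dilution limits fluorescent sensor oligomers. Reserve some untreated.
3. Make every bath with 50 mM Tris and 50 mM NaH2PO4, and allow 10 minutes in each.
4. Strip at pH 2.0 in 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
5. Move to pH 8.75 and 0.3 M NaCl. This single lower-salt wash is intended.
6. Move to pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. The CHAPS helps clear SDS.
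7. Repeat that bath with 20 mM imidazole.
8. Hold the threads overnight at 25°C in 100 mM sodium phosphate, 0.5 M NaCl, pH 8.0, giving half of them 120 µM tag peptide.
9. Image with fixed settings, correct for diameter, and express the signal relative to untreated threads. Use blue dityrosine fluorescence as a further reference only if your silk has it.
10. Run the procedure with the three high-salt baths at 0.5, 0.75, 1.0, 1.25 and 1.5 M. Select the largest ratio of signal with peptide to signal without.

If neither group lights up, suspect obstructed pockets or poor refolding and raise the salt, since detergent alone will not rescue them. If both glow, reduce salt, thickness or fusion content.

Expect an optimum near 1.0–1.25 M only as a first guess. These conditions rest on limited work with Ubx fibers, and the blocking is an inference. Use spiked leaf extract to determine sensitivity, and verify any reuse separately.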